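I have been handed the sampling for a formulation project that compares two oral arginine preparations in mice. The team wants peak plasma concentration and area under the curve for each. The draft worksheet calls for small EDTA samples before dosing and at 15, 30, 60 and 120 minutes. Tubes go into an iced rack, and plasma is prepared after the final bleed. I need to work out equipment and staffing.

The predose tube would spend two hours as whole blood, while the last would hardly wait at all. That is long enough for undosed mouse blood on ice to end up with arginine beneath 20 µM and ornithine beyond 150 µM, presumably through arginase. My baseline and early peak could read low, bending the whole curve. Careful bleeding and EDTA will not assure me otherwise.

So I need a centrifuge at the bench and someone to run it. We will spin every sample the moment it is taken, quick-freeze the plasma, record the elapsed time, and store it at −80°C. I will ask the analyst to precipitate proteins promptly at thawing, as the enzyme is also in plasma.

The evidence is slim, and I do not know the rate of loss, so I cannot calculate my way back. Before permitting any wait, I would split blood from several mice per preparation and confirm that the longest hold changes little compared with the expected formulation difference. I will also request ornithine to help spot suspect baselines.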